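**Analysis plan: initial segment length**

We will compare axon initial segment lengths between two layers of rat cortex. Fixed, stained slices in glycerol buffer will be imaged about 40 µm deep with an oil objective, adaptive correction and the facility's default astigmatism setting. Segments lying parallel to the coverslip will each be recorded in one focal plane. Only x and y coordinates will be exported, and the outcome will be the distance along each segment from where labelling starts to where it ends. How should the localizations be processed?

We will mark both ends of each segment in the x–y image and measure along the axon between them, as usual. Fixed astigmatism does lose z encoding this deep in glycerol-mounted brain under an oil objective, even after correction. Measuring heights or stitching planes would therefore require stronger astigmatism, simulated for each depth. Here, however, the z values are discarded and no planes are joined, so weak encoding does not affect the lengths. We will keep the default setting with adaptive correction and compare the layers directly.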